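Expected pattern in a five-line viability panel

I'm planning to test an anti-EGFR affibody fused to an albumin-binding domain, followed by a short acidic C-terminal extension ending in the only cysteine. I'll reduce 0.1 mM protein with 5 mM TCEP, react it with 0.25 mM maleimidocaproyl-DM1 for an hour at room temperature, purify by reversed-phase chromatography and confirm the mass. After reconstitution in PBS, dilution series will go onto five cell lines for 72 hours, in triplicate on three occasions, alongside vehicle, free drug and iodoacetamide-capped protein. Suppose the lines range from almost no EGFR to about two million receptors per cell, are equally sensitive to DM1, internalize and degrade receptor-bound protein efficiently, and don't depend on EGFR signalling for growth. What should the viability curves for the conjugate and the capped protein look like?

The affibody binds EGFR through a surface on two of its three helices and carries the conjugate into the cell. Lysosomal degradation then releases a DM1-containing fragment that disrupts microtubules and kills dividing cells. Because the linker is non-cleavable and the fragment is charged, killing depends mainly on how much each cell takes up.

A hydrophobic drug could interfere with binding if it sat near that surface. Here, though, the only cysteine places a single group of roughly 1 kDa at the far end of the protein, beyond the whole albumin-binding domain and an acidic extension that favours solvent exposure. The conjugate and capped protein should therefore engage EGFR similarly.

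The conjugate should give descending sigmoidal curves whose potency broadly follows receptor number. The line with two million receptors should be the most sensitive, with an IC50 plausibly around the low nanomolar range or below, as a rough estimate. Intermediate lines should need more conjugate and may show incomplete killing, while the highest expressers may cluster together once delivery is ample. The nearly negative line should remain close to vehicle until high concentrations allow nonspecific uptake.

The capped protein should give flat curves near 100% viability in all five lines, since it carries no drug and the cells do not need EGFR signalling to grow. Free DM1 should give similar curves throughout the panel, so the conjugate's spread in potency will reflect EGFR-mediated delivery.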